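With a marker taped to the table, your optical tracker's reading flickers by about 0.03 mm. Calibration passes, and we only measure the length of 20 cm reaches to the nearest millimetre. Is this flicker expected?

Yes, flicker of about 0.03 mm is normal for an optical tracker viewing a stationary marker. It comes from small amounts of camera noise shifting the estimated centre of the marker from frame to frame.

It is about 30 times smaller than the millimetre you report, and even with noise at both endpoints it adds only about 0.04 mm of uncertainty to a 200 mm reach. With calibration passing, there's nothing to fix, so go ahead and collect your data.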